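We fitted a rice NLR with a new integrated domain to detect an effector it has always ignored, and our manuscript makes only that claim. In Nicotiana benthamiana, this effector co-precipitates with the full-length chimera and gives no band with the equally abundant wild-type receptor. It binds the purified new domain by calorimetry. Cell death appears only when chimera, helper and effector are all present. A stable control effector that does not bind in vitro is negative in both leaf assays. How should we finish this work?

The usual approach is to credit a chimera's co-IP band to its new domain, and the weakness is that a pull-down can capture an effector through any part of the receptor. That matters chiefly for the parent's original effector, which may keep associating with the retained regions after a swap without triggering anything. Sorting that out takes a receptor with the domain deleted.

Your effector, however, does not come down with the wild type, which contains all of those retained regions and accumulates just as well. The band appears when the new domain does, and both calorimetry and cell death agree with it. You can take the co-IP at face value, and this claim needs no deletion construct.

Finish in the ordinary way. Confirm the leaf results in independent replicates. Show wild type and chimera on one membrane, with inputs and the nonbinding control. Present the binding curve and fitted affinity next to the cell death scores, including the combinations lacking helper or effector. Then state that the replacement confers recognition of this effector in transient expression.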